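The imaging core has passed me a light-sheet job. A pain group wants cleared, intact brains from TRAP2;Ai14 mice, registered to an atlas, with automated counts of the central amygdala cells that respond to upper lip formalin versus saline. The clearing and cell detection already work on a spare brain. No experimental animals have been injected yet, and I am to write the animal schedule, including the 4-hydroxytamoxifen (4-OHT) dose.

Most people would start by giving 4-OHT about an hour after formalin, to match peak Fos. But scruffing and puncturing the lip also excite the central amygdala. The CreER they induce lingers, and the drug acts for hours, so those neurons can turn permanently red. Imaging the whole volume cannot help, because my detector sees the same red cell whatever activated it.

I have to separate the responses in time. The procedural one fades, while the formalin one persists into sensitization. My schedule follows from that.

1. I will habituate the mice for five days and house them singly from three days before labeling until one day after. I will avoid general anesthesia during labeling, since it activates this nucleus.
2. I will inject formalin or saline at 10:00 and give 4-OHT at 15:00. The dose is 50 mg/kg intraperitoneally, from a fresh 5 mg/mL solution in saline with 5% DMSO and 5% Tween-80. Switching to oil would mean rechecking the timing.
3. Ahead of the main batch, I will run both treatments with two-hour and five-hour waits, plus mice given only 4-OHT. This is the decision that matters most. I will take the wait that leaves saline near the drug-only mice and formalin high, even if another gives brighter brains.
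4. I will export counts by hemisphere and subdivision over matched rostrocaudal ranges, inspecting registration in the right capsular division, where facial formalin labels most strongly.
5. Once I know that primary visual cortex labeling is unaffected by treatment, I will divide each target's cells per cubic millimeter by the same animal's cortical value.
6. I will test whether that ratio is higher after formalin than saline, with each brain contributing one replicate.

I should tell the group that five hours rests on limited evidence and may omit cells active only in the first bout of pain. If they want those cells, they need a shorter wait and must accept more procedural labeling.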